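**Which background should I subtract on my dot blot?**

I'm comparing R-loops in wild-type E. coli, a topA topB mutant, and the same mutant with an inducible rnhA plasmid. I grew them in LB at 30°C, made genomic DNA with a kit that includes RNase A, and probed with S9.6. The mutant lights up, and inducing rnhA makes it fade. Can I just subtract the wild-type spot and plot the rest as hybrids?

**Best answer:** No, each sample needs its own background, obtained by digestion. S9.6 also recognizes double-stranded RNA, which can get through your kit's RNase A step. In this mutant, that RNA can give a strong spot that weakens with RNase HI overproduction. Your induction result therefore fits hybrids, RNA or a mixture.

Take two 300 ng portions of every prep in RNase III buffer. Give both about 2 units of RNase III, which cuts double-stranded RNA, and give one RNase H too. After three hours at 37°C, phenol/chloroform extract, ethanol precipitate, and blot half of each side by side. Then plot:

Hybrid signal = RNase III spot − (RNase III plus RNase H) spot.

That second spot should be close to empty. Otherwise, digest longer or add enzyme, and never score the leftover as hybrid. Don't rely on RNase H alone, because the RNA background could hide a real drop.

The size of this artifact is poorly documented, so add a no-enzyme portion to see yours. Real hybrids may well remain underneath.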